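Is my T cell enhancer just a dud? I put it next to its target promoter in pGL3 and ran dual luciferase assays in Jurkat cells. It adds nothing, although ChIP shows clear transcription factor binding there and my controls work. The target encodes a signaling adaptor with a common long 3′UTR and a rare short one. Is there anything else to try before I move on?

Yes, change the polyadenylation site. Some enhancers boost cleavage at weak sites without boosting transcription, and pGL3's SV40 site is too efficient to reveal that. Keep your two plasmids, and make copies with SV40 fully replaced by roughly 100 base pairs around your gene's proximal site. Divide the enhancer's fold effect in the new pair by its fold effect with SV40. If both that quotient and the new fold effect exceed one, check for reduced read-through. Few examples are known, so also disrupt the endogenous enhancer and measure isoforms alongside total mRNA, including in activated cells.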